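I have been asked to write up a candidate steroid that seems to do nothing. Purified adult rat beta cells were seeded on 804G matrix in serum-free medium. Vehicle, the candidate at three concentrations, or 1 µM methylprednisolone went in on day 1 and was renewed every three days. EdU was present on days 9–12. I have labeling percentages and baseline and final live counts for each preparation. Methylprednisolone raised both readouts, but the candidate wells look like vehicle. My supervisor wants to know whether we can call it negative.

I would distrust a flat result if the cells had sat in culture before meeting the compound. By day 6, these cells can stop proliferating in response to glucocorticoids while remaining viable. Here the first dose went in on day 1, so that explanation does not apply. Exposure continued through labeling, and the methylprednisolone wells show that the cells could respond and that EdU detection worked. I can analyze this in the ordinary way.

I will average replicate wells within each preparation, then subtract the vehicle EdU percentage from the percentage at each candidate concentration. I will divide each final live count by the matching vehicle count and, separately, by the baseline count. Then I will summarize those values with confidence intervals, treating preparations as the independent replicates and showing methylprednisolone alongside.

Provided the intervals exclude an increase large enough to interest us, I will write: "The candidate produced no detectable increase in DNA synthesis or cell number at the tested concentrations during treatment on days 1–12." There is no reason to repeat it on another schedule.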